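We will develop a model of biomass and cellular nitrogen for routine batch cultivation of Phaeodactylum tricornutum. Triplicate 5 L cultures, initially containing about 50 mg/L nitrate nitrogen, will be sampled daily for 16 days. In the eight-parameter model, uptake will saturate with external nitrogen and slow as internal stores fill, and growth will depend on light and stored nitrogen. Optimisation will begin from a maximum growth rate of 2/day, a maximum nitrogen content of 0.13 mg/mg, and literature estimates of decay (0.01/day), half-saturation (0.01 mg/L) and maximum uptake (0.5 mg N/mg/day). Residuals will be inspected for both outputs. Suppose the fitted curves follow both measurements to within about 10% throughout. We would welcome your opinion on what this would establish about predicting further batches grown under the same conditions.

The model has a suitable structure for these cultures. Phaeodactylum takes up nitrate early, stores nitrogen and continues growing after the medium is depleted, so linking growth to internal stores should capture the main phases of a batch. Fitting biomass and cellular nitrogen together is also more demanding than fitting one growth curve, because both must agree with the nitrogen supplied.

The main question is whether these data can determine eight parameters. They probably cannot determine all of them separately. A half-saturation constant of 0.01 mg/L is 5,000 times below the starting nitrate nitrogen concentration. Uptake will be saturated until almost none remains, and the culture will pass through the sensitive range far too quickly for daily sampling to resolve. Decay at 0.01/day removes only about 15% of biomass over 16 days and can be offset by slightly faster growth. Such parameters may remain near their starting values or trade off against others.

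That would matter if the values were to be reported as physiological constants, or used to predict a culture held at very low nitrate. It matters little for repeating the same batch. Changing the half-saturation constant tenfold would barely move the time of depletion, and parameter combinations that give the same curves here will give the same curves again from the same starting conditions. Sixteen days of triplicate measurements define those curves well, and the residuals will reveal any phase that is systematically missed.

Provided the residuals show no substantial trend, the result would establish an adequate working model for predicting biomass and cellular nitrogen over 16 days with the same inoculum, medium, light and vessel. Expect errors of roughly the fitted 10%, somewhat enlarged by ordinary variation between batches, which the next routine run will begin to quantify.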